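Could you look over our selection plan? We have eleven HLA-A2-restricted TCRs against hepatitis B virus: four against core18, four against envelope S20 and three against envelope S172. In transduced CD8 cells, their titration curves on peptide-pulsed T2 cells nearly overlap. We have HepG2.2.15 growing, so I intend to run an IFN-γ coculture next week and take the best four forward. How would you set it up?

That experiment could wrongly eliminate all three S172 receptors. HepG2.2.15 stimulates core18 and S20 T cells well, so your assay would look healthy. Yet an S172 TCR can miss it and still recognize S-transfected HLA-A2-positive HeLa, infected HLA-A2-positive HepaRG and envelope-rich HepG2-SML. Low antigen plus modest avidity may explain this, though cell background could contribute.

1. Above all, vary antigen level and background in the first run. Use HeLa stably expressing HLA-A2 and transiently transfected with full-length, epitope-matched S, alongside HepG2-SML and HepG2.2.15. Add core-transfected HeLa for core18, and antigen-negative counterparts of both backgrounds.
2. Titrate effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells. Read IFN-γ and viability, at 72 hours for hepatoma targets. Killing can occur with little cytokine.
3. Accept a target for an epitope once any TCR against that epitope responds antigen-specifically. If none does, try both higher expression and another background.
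4. Remove receptors that fail on a target validated for their epitope, or that react to antigen-negative cells.
5. Rank the remainder within each epitope. Since your CD8 curves overlap, test purified, transduced CD4 cells for coreceptor independence. Judge by function, because multimer staining can mislead either way.
6. Confirm finalists on infected, differentiated HepaRG with HLA-A2 introduced. Withdraw hydrocortisone when adding T cells and stop at about two days, as the targets tolerate this poorly. Measure IFN-γ, ALT, HBeAg and viral DNA. Report DNA per well, since dividing T cells distort per-cell values.

Evidence for this miss is thin and confined to S172. To probe its cause, vary expression within one background, then compare the same construct across both at similar antigen and HLA levels. None of these lines proves presentation in patients' hepatocytes.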